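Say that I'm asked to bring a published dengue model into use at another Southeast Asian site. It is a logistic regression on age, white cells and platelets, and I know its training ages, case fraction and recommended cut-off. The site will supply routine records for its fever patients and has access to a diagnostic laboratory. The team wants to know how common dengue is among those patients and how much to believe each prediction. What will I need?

Above all, I need confirmed local diagnoses. Getting prevalence from the predictions would be cheaper, but expectation-maximisation typically lands about a fifth above the true value in this setting, and sometimes much further away. Inverting the confusion matrix overshoots slightly more. A simple mean of the predictions is nearly unbiased across sites, but I have just one site, and there it could be badly wrong.

First, I'll restrict use to the ages covered in training. A children's model can rank an all-age population little better than chance, and no prevalence adjustment changes a ranking.

Second, I'll ask for confirmation of everyone being scored, and call the positive fraction π. If that is unaffordable, my first fallback is to test consecutive eligible patients without regard to score. For a 95% margin d, I need 3.84π(1 − π)/d² of them, or about 400 for ±5 percentage points.

Third, I'll convert each prediction p using the training prevalence t:

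logit(q) = logit(p) + logit(π) − logit(t), where logit(x) = ln[x/(1 − x)].

With whole-population prevalence, this gives better fit in around seven of every ten transfers. I can't assume the same gain from a small sample.

Fourth, I'll check it on at least 100 consecutive diagnosed patients. I'll hold out each fold in turn, calculate π from the rest, and predict the held-out patients. Deviance is −2Σ[y ln q + (1 − y) ln(1 − q)], with y equal to 1 for dengue and 0 otherwise. I'll calculate it for p too, and keep q only if it does better. I'll also plot observed against predicted risk, and if they still disagree, I'll start by refitting the intercept and slope on logit(p).

Finally, imported cut-offs often unbalance sensitivity and specificity, so I'll calculate both and try retuning on local scores if needed. My first message to the team will be a request to book the confirmatory testing.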